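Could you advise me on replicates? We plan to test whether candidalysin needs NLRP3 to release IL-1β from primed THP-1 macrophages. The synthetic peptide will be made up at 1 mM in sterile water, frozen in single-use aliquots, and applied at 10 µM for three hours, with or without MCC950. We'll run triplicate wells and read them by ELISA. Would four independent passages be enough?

Before counting passages, look at what they all share: one stock of a hydrophobic substance, put straight into water. Such material can stay partly solid, so cells get less dissolved compound than you calculated, along with specks that they may react to separately. Replication only makes that bias more precise.

Your macrophages can swallow those specks, and engulfed particles can activate NLRP3. All four passages might therefore show inhibition by MCC950, and you would credit the peptide with a pathway that probably belonged to its physical form.

Candidalysin in water can be largely a microparticle suspension, needing roughly ten times the dose for the same cytotoxicity. Labs differ on this, so check your own material before fixing the sample size. Dissolve dry powder in neat DMSO, at 302 µL per mg of net peptide for 1 mM, and keep every well at 1% DMSO. Pilot 0.1–10 µM, measuring IL-1β and LDH, and choose a dose on the rising part of the curve, probably around 1 µM or below. Inspect working dilutions at 200× beside vehicle, then compare both preparations after an hour with 2 µM MCC950, using nigericin as a positive control. Inhibition confined to the particulate one suggests an artefact. Calculate your replicates from the variation between passages with the particle-free preparation.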